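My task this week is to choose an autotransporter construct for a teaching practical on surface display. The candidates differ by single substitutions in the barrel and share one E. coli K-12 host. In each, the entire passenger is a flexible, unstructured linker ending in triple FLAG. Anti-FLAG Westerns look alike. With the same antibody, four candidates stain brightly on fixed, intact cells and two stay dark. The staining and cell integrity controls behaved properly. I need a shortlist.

Could the dark pair be displaying normally? I would worry about that with a folded passenger, where one substitution can apparently hide an antibody's epitopes without disturbing export or the Western band. Here the antibody reads a linear tag on an identical, unstructured linker, so there is no passenger fold to change. Adding another tag would repeat the measurement I already have. I'll read the staining as usual, record the two as showing no detectable display, and shortlist the four bright constructs by background-subtracted fluorescence.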